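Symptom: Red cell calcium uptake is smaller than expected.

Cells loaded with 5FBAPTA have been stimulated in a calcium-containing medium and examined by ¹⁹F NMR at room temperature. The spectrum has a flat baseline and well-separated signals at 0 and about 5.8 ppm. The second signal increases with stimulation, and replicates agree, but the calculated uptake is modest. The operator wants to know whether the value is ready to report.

Likely cause: A tidy spectrum can still be incomplete. Around 20 °C, a calcium–chelator complex thought to be bound to protein broadens beyond detection, taking roughly a third of the chelated calcium with it.

Remedy:

1. Rinse carbon monoxide-treated, loaded cells with calcium-free saline after incubation, then freeze and thaw them.
2. Set the probe to 37 °C and allow full relaxation between scans.
3. Fit the free signal (F), the 5.8 ppm signal (B) and the hump at 7–7.5 ppm (P). Make sure automatic baseline correction spares the hump.
4. Include P as calcium-bound, using (B + P)/(F + B + P).
5. Multiply by total chelator per liter of cells, determined with a known spike of its potassium salt. Subtract the time-zero value, divide by incubation time and compare with controls.

Verification: P should grow after ionophore treatment with calcium, and the three signals should add up to the amount loaded. Its identity and size are not firmly established, so avoid a fixed multiplier.

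If no sample remains: Label the room-temperature bound fraction a probable lower bound.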